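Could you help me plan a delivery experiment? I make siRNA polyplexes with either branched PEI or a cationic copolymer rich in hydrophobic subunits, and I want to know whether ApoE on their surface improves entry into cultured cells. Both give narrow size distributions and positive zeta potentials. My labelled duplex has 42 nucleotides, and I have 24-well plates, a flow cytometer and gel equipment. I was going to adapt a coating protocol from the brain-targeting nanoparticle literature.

The usual protocol applies polysorbate 80 before ApoE, which suits solid nanoparticles but can eliminate nearly all uptake of polyplexes. Size and charge can still look normal, and more ApoE binds, so routine checks would favour an inactive batch. Omitting the surfactant matters more than anything else below.

1. Calculate polymer mass in pg as pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI, start at N/P 7 and use 43 g/mol, so 50 pmol of your duplex needs about 0.63 µg. Use the copolymer's own unit mass and working ratio.
2. Add polymer to siRNA in 10 mM HEPES, pH 7.2, and allow 30 minutes for assembly.
3. Add ApoE straight to the polyplexes at 12.5 µg/mL for one hour at room temperature. This level is unoptimized, so try others too.
4. Give each well 50 pmol labelled siRNA in serum-free medium for 24 hours. Include free siRNA and volume-matched uncoated polyplexes.
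5. Quench with trypan blue before cytometry, since hydrophobic polymers stick to cell surfaces and inflate the signal.
6. Pellet a separate batch twice at 12,500 g for 10 minutes, then run SDS-PAGE beside an ApoE standard. PEI may show no ApoE band with Coomassie.
7. Measure knockdown, and select on that and uptake. Should you try any surfactant, test its effect on uptake without ApoE first.

Expect a marginal uptake gain with PEI, possibly without silencing. The copolymer may gain by half or more, with a smaller improvement in knockdown.

The evidence spans few materials and one cell line, so your controls matter. Receptor dependence is unproven, and you can test it by competition with receptor-associated protein. Do not count on better brain delivery in animals, where adsorbed ApoE may be shed in blood. Covalent attachment is a reasonable but untested follow-up.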